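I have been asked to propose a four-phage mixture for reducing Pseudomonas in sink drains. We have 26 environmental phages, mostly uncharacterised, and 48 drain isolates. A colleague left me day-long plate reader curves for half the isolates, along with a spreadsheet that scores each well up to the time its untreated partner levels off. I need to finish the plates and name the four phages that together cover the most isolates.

The mixture will only be as good as the susceptibility table behind it, and that spreadsheet could leave holes in the table. Some phages lyse a culture only once the control is stationary. Until then the two curves overlap, so I could discard my broadest phage as inactive. The change that matters most is to score everything from infection to 24 hours. Regrowth is little reason to stop sooner, since a long delay in growth still removes plenty of area.

1. For the remaining isolates, I will infect 200 µL of exponential culture at OD600 0.1 with about 0.1 phage per cell, include uninfected wells, and read every 15 minutes for 24 hours.
2. For old and new plates alike, I will compute R, the infected curve's 0–24 hour area divided by that of the same isolate's control.
3. I will count R below 0.8 as susceptible, after checking that replicate controls do not scatter that far.
4. Speed gets its own column, holding the first time the cumulative area ratio goes under 0.8.
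5. I will rescore with the spreadsheet and look at every changed call, separating late lysis from early lysis followed by regrowth. If wells are still falling relative to controls at the end, I will pilot a longer run.
6. I will confirm hits by plating dilutions of purified phage, because crude lysates may carry other antibacterials. Jumbo plaques can be invisible in 0.5% top agar, so I will try 0.3% before rejecting one. Liquid screens can also miss siphoviruses and phages with turbid plaques.
7. I will sequence candidates early, drop temperate ones, and choose four with complementary coverage, keeping late lysers eligible.

The evidence for late lysis is narrow, coming from related jumbo phages, so step 5 will show whether it matters in our collection. Performance in drains will need its own test.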